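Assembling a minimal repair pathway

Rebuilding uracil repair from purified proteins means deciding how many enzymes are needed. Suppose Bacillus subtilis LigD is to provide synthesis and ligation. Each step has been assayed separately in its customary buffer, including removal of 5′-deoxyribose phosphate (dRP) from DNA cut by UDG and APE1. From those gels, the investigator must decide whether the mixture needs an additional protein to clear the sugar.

A negative result obtained without metal and nucleotide cannot justify another protein. Although dRP cleavage is metal-independent, this LigD, unlike Pol β, acts detectably only once the neighbouring one-nucleotide gap is filled. Repeat the assay with about 0.6 mM MnCl₂, 10 µM templated dNTP or NTP, and no excess EDTA. Alternatively, provide a fully paired nick with a dangling dRP. Include adjusted totals for adenylated and alkali-resistant sealed products, subtracting enzyme-free background. Because the evidence comes from endpoint gels, run unfilled DNA alongside. Consider a separate lyase only if release remains poor after filling.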